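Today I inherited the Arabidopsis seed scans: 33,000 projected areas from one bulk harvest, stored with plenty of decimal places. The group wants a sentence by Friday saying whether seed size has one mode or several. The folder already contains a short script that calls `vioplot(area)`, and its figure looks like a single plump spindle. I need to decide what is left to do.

My temptation is to copy "unimodal" straight off the figure. But would it look different if there were two modes? Not necessarily. That function's defaults can fuse equal groups some 2.5 within-group SD apart, even with this many seeds. Gaussian smoothing of width h preserves two peaks only beyond a separation of 2√(σ² + h²), where σ is each group's spread, and I can't assume the package uses a textbook h.

So I'll start with `diptest::dip.test(area)`. If p is small, I have evidence against one mode, spindle or no spindle. Then I'll put `DataVisualizations::MDplot` beside `geom_violin` and see whether they agree on a real trough. Minor ripples won't count.

I also need to know what a negative result would be worth. I'll generate samples of 33,000 from one group and from pairs 2 to 3 SD apart, about 100 per setting, and test them identically. If the seeds show nothing, Friday's sentence will say "no evidence of multimodality", name the test and plot, and state the detectable separation.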